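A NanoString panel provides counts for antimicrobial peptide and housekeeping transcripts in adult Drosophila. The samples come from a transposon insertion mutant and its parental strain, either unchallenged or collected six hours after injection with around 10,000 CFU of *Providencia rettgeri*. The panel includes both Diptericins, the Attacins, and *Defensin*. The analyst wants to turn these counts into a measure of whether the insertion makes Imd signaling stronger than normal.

**Start with the counts.** After background correction, a count is roughly proportional to transcript abundance times RNA input. Dividing by the geometric mean of the housekeeping counts removes the input term. For each gene, define R as the mean normalized count in infected mutants divided by that in infected parental flies. Examine unchallenged samples separately for baseline differences.

**Relate abundance to signaling.** Write abundance as f(I, T), where I and T are Imd and Toll activity. Losing a general Imd inhibitor adds an amount d, so R = f(I + d, T) / f(I, T). Thus R exceeds one only if the gene still responds to additional signal. Strong induction over unchallenged flies does not guarantee this. In this infection, Diptericins can give R near one despite inhibitor loss. Saturation would explain that, but remains unproven. The limitation lies in the RNA abundance, so direct counting inherits it.

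**Allow for selective repression.** A regulator such as Pickle restrains transcription driven by Relish alone. Its loss may therefore leave a gene driven jointly by Imd and Toll unchanged. *Defensin* is such a gene with *P. rettgeri*, although it depends solely on Imd with *Listeria*.

**Choose the measure.** The target must have both spare range and dependence on Imd alone. *Attacin D* meets these conditions here, so use its R without averaging in the Diptericins. An accompanying rise in *Defensin* fits general restraint, while a rise confined to *Attacin D* hints at selective repression.

**Test the premises.** The supporting evidence is narrow, and other groups' results are mixed. Verify that R exceeds one in a *pirk* mutant, and otherwise change the transcript or soften the challenge. With any new stimulus, establish that induction fails in *Relish* mutants and continues in *spätzle* mutants. Finally, use rescue or a deficiency to tie the increase to the disrupted gene.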